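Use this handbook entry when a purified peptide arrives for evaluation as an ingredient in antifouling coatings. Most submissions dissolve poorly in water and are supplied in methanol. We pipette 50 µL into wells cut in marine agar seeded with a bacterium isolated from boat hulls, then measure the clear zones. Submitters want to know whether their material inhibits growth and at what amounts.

1. Load 0.05, 0.5, 5, 50 and 100 µg at constant volume, because inhibition can peak early and disappear at tenfold higher loading instead of leveling off.
2. Include methanol alone to reveal solvent effects.
3. Test twofold increments on both sides of the widest zone, since activity may have two boundaries. Record both and the optimum.
4. Never reject a sample on heavily loaded wells alone, as less may still inhibit.
5. Recheck such blanks beside an active dilution of the same stock, because this effect has little documentation and needs confirming in each system.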